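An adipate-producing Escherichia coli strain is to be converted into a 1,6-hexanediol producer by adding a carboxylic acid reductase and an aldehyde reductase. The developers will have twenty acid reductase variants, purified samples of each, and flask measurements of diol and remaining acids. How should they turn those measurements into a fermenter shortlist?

Start with what each measurement records. Residual acid is acid supplied minus acid consumed. Final titer is production per cell multiplied by cell density, summed over time. Between acid and product lies a pool with its own balance:

Aldehyde accumulation rate = formation rate − removal rate.

Rapid acid consumption therefore guarantees neither prompt alcohol formation nor a large working population.

The distinction matters in Corynebacterium glutamicum making 1,5-pentanediol. MAP1040 M296E, with roughly one tenth of wild-type efficiency, appears undistinguished in flasks but doubles cell density and raises titer by about half in batch fermenters. It probably protects cells by restraining aldehyde formation. The hexanediol strain might behave similarly, which leads to the following procedure.

1. Retain variants with flask titers within wild-type scatter, and leave residual acid out of the score.
2. Locate a slow member by kcat/Km. Monitor NADPH at 340 nm and 30 °C in 1 mL of 100 mM HEPES (pH 7.5) with 10 mM MgCl2, 0.5 mM ATP, 0.1 mM NADPH and 50–100 µg enzyme. Start with 5–200 mM substrate, assaying adipate and 6-hydroxyhexanoate separately.
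3. Lower activity in two independent ways, since a mutation can change more than speed. Compare the slow variant and a weaker-promoter wild type against ordinary wild type in duplicate batch fermentations. This is the deciding measurement.
4. Follow the terms of the balances by sampling diol, acids, biomass and chemically trapped aldehydes throughout.
5. If both reductions in activity improve titer, try further candidates spaced from slow to fast. If neither does, prefer the faster enzyme and inspect aldehyde reduction.
6. Repeat with the winner in fed-batch, watching for stalling and acid buildup.

The developers should thus shortlist one slow variant now and postpone a full activity series until step 3 supports it.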